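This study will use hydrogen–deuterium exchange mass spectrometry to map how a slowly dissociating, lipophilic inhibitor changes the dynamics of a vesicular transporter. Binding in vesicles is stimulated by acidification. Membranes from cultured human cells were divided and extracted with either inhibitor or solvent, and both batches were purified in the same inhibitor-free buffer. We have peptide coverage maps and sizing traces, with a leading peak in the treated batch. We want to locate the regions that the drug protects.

**Rationale.** Comparing the batches as they stand could mean comparing two empty transporters. Even a very tight inhibitor supplied at extraction may be absent after purification. Any protection could instead come from a copurifying protein.

**Step 1: Prepare the bound state.** Each purified batch will be split. One half will receive 100 µM inhibitor, in molar excess, for two hours on ice, and the other will receive matched solvent. This is the decisive step, and the lack of a pH gradient does not rule out binding. Dosed samples will also have inhibitor in their labeling buffer. Any weak reference ligand will be added last, at 1–10 mM for an hour on ice, and maintained during labeling.

**Step 2: Identify the leading peak.** We will overlay the sizing traces, record any color, run gels, and search spectra against the whole human proteome. The shift may reflect capture of a host complex and will not be scored as occupancy or self-association.

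**Step 3: Measure protection.** For each peptide and time point, we will subtract uptake with solvent from uptake with late-added drug. The primary comparison will use partner-free protein from the solvent extraction, since added mass offers no advantage in this measurement.

**Step 4: Test the early dose.** We will repeat that subtraction within the drug-extracted batch. Further protection after late dosing would suggest that sites had been vacant. No change could mean either full retention or failed binding, so we will also assay protein fractions for inhibitor by LC-MS.

**Step 5: Assess any partner.** Colocalization and co-immunoprecipitation will test its biological relevance. Comparison with partner-free protein will show whether it distorts exchange.

**Limits.** Support comes from structural work on one transporter, and results across laboratories are mixed. The doses are not established minima. We will omit late dosing only if Step 4 confirms occupancy without it.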